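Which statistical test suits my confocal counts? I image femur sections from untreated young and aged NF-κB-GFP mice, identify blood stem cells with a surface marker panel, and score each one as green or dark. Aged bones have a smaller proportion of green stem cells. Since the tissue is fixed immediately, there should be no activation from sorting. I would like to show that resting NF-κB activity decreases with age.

Best answer: Use mice as your replicates, but first check what the proportion measures. Your marker panel acts as a gate. An activated cell that differentiates is no longer counted, and a weakly active cell may look dark. Green cells can therefore become rarer while signaling increases.

Most importantly, measure nuclear or phospho-Ser536 p65 in stem cells regardless of color, and Il6 mRNA in freshly isolated ones. Claim a decrease only if endogenous measures drop too.

Then score neighboring multipotent progenitors to see whether the shortfall is specific to aged stem cells. Test inducibility by giving live stem and progenitor cells eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. Finally, plate 500 green or dark stem cells per age in methylcellulose, replate 5,000 cells on day twelve, and calculate 1 − (green secondary colonies / dark secondary colonies).

Higher endogenous activity, intact induction and a larger aged deficit would favor loss of activated cells. That explanation rests on one reporter line and needs fate tracing to confirm.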